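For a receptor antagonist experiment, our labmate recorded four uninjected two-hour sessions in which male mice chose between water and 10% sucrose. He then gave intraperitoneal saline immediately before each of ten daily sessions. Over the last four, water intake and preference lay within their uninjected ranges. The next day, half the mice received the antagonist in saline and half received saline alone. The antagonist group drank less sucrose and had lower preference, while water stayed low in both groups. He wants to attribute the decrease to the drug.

That reading is sound. The concern with dosing just before a short sucrose test is that an unfamiliar injection can itself increase water drinking. Preference then drops with little change in sucrose intake, even in mice accustomed to handling. The response can persist when injections come every other day, but tends to fade when they come daily.

These mice had ten consecutive days of real injections leading straight into the drug day, and their water intake on injected days was at its uninjected level. The procedure was already familiar. He needs no further preparation and can finish the ordinary analysis.

1. Subtract the loss from matching bottles on an empty cage from every reading. Drip can be a large share of a small water volume.
2. Calculate each animal's preference in each session as 100 × sucrose / (sucrose + water).
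3. Average its final saline sessions to obtain a baseline for preference and for each fluid. Those sessions match the drug day in everything except the antagonist.
4. Subtract that baseline from the drug-day value, and compare the changes between the antagonist group and the concurrent saline group, counting each mouse once.
5. Present sucrose, water and preference together, with effect sizes and confidence intervals.

Had water climbed in both groups on the drug day, he would have had reason to extend the daily saline and retest. It stayed low, and the decrease came from the sucrose bottle in the treated animals.

He can therefore report that the antagonist reduced sucrose intake and preference under these conditions. Whether that reflects reward, appetite or general activity is the usual further question for a drinking test. His methods should state the injection schedule and show the water volumes from the last saline sessions, so that readers can see why the baseline is trustworthy.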